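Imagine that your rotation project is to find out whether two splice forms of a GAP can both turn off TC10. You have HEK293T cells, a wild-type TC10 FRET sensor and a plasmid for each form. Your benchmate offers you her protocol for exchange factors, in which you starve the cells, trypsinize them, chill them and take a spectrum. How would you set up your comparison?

Keep your cells on the plate, and keep them in serum. That choice decides whether you can see anything. In fixed, attached HEK293T cells, this sensor reads almost fully on. After your benchmate's procedure, it reads at baseline. Losing adhesion is the likely cause, although withdrawing serum could also be responsible. Now, what can a GAP do to a signal that is already at the bottom? Nothing you could measure. Both splice forms would look dead.

So grow the cells on poly-L-lysine. Forty-eight hours after transfection, give them 1.0% formaldehyde in PBS for fifteen minutes, rinse twice with PBS, and read them right there, right away. You are looking for an acceptor/donor ratio below that of sensor alone. Put p50RhoGAP in neighboring wells, because it brings the signal down under these conditions.

Is your benchmate doing it wrong? Not at all. She wants a rise, and her low baseline leaves plenty of room for one. Borrow her protocol when you go hunting for exchange factors, and compare your splice forms in monolayers.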